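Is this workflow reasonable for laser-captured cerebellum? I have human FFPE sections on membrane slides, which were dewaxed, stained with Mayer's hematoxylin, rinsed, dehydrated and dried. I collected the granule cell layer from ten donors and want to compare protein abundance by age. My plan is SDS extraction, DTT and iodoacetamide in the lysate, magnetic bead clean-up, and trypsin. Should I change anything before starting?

You can keep that order. The time to change it is when FFPE sections have been stained with both hematoxylin and eosin. Reducing and alkylating in those lysates can cost most of the peptide yield, probably through eosin, so the proteins should be washed on beads beforehand. Your slides received only hematoxylin, and nuclear staining alone is not associated with that loss.

Extract and de-crosslink in SDS, then reduce and alkylate in the lysate as planned. Add 200 µg of beads per microdissected sample, followed by 2.5 volumes of acetonitrile, and shake for 10 minutes. Give the beads two washes in 70% ethanol and one in acetonitrile. Digest in ammonium bicarbonate overnight at 37 °C with 1:50 trypsin, and repeat the dose for four hours.

Some SDS may persist, so finish by adding formic acid to 1% and then acetonitrile to 95%. After 10 minutes of binding, rinse with acetonitrile and elute in 2% DMSO. Measure the peptides as you normally would and load equal amounts for your age comparison.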